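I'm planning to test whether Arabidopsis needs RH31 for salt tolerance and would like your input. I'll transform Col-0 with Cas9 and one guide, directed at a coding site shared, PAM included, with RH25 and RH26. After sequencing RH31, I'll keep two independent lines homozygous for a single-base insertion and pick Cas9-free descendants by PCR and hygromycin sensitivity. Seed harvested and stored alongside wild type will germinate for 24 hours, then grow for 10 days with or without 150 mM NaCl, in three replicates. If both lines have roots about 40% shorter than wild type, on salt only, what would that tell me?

Mutations outside RH31 could produce this phenotype, and two kinds need weighing separately. Random damage from transformation, or cutting at poorly matched sites, is unlikely to give the same salt-specific defect in two independent lines. Your use of independent lines largely deals with that, and the matched seed lots make seed age an unlikely explanation.

RH25 and RH26 are a different matter. They carry the same target and PAM, so Cas9 has no sequence basis for preferring RH31. Chromatin may alter the rates somewhat, but plants with enough activity to yield heritable RH31 edits are likely to have edits in one or both relatives too. Independent lines don't protect you, because the same guide attacks the same genes each time. Removing Cas9 stops further cutting but leaves existing mutations in place. Some may segregate away, but homozygous or linked ones will tend to remain, and sequencing only RH31 cannot tell you which you kept.

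This could account for the entire effect. Closely related helicases may overlap in function, so a double or triple mutant could have 40% shorter roots on salt while an RH31 single mutant looks normal. Loss of RH25 or RH26 alone could also be responsible.

As planned, the result would tell you that the edited lines are salt-sensitive, probably through disruption of one or more of these three genes. It would not establish that RH31 is required. Before phenotyping, sequence the RH25 and RH26 sites in both lines using gene-specific primers. If both are wild type, your RH31 interpretation is well supported. If they are edited, backcross and genotype to isolate the single mutant, or remake it with an RH31-specific guide. Rescue with RH31 under its own promoter would strengthen the case, but in a multiple mutant it would not show that losing RH31 alone causes sensitivity.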